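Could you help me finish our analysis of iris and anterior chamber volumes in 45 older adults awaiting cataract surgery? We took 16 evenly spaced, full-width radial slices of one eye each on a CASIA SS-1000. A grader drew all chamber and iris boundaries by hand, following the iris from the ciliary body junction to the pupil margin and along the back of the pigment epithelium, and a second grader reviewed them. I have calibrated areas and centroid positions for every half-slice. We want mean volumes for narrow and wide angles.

Your graders drew the whole iris by hand, including its root and pupil margin, and checked the outlines. That means you can calculate the volumes directly and use them as they stand.

Trouble arises when the scanner's automatic outlines are accepted. Pigment weakens the signal at the root, and the pupil margin blends into the lens, so software tends to lose about 3-3.5 µL of iris. Your areas never passed through that step. Adding an allowance would count the same tissue twice, and there is no reason to trace again.

Here is the plan:

1. Confirm that each eye has 32 half-slice entries for the iris and 32 for the chamber. Express areas in square millimeters and centroid positions as positive distances from the scan axis in millimeters.
2. Multiply each area A by its centroid distance r. This accounts for the longer circle swept by tissue farther from the axis.
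3. Sum the 32 products for each structure and calculate V ≈ (π/16) Σ(A × r). The result is in cubic millimeters, which equal microliters.
4. Plot both volumes by angle group, and check any extreme values against the grading records for entry errors.
5. Report each group's size, mean and standard deviation, followed by the difference between groups with its 95% confidence interval. Each person contributes one eye, so an ordinary Welch interval is suitable if the distributions are reasonably symmetric.
6. Describe the slice count, boundary definitions and second grader's review in your methods. Mention that the exact position of the iris root remains somewhat uncertain even for experts.

The volumes from step 3 are your final measurements, and they go into the paper without any offset.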